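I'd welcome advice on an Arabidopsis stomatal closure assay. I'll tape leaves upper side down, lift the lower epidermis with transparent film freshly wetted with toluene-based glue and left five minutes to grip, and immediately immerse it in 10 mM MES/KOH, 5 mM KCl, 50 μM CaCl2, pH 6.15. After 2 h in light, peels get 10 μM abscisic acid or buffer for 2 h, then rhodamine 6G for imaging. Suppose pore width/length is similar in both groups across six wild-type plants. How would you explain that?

Stomatal closure requires living guard cells with intact membranes, which release ions and lose turgor in response to abscisic acid. Peeling alone usually leaves guard cells functional, but toluene crosses the cuticle and disrupts membranes rapidly. Your wet glue sits directly on that single cell layer for five minutes before treatment.

The likeliest explanation is therefore that the glue killed or disabled the guard cells in both groups, so the similar apertures say nothing about hormone sensitivity. Rhodamine 6G can still outline dead stomata. Use forceps peels or solvent-free tape and confirm viability with fluorescein diacetate, or treat intact leaves first and peel only for immediate imaging.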